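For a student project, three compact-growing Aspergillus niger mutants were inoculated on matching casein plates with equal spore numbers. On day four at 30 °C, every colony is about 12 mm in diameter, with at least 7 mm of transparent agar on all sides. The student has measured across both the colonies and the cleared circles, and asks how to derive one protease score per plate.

Let C be the colony diameter and w the halo width. A line across the cleared circle crosses one colony and two margins, so its length is H = C + 2w. Hence w = (H − C)/2.

This score fails when a spreading colony overtakes its clearing. In that case, seven days at 4 °C hold C steady while digestion increases H. These mutants are compact and already have margins of at least 7 mm, so today's measurements will serve. Report C, H and w, treating w as a rough indicator of secretion.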